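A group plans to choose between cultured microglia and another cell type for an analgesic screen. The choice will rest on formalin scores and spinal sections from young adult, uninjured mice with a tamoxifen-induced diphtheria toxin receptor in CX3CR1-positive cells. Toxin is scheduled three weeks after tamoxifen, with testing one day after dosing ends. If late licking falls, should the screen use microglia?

Scores collected within two days of toxin can reflect the loss of dorsal root ganglion macrophages as well as microglia, despite a three-week wait. The screen could therefore target the wrong cell.

1. Reschedule the deciding experiment for the third day after dosing ends. Ganglion counts can rebound by then while the cord remains depleted, although nobody should assume the scores will change.
2. Verify that interval first, because your regimen might shift it. On days 2 and 3, compare Iba1 in dorsal horn and lumbar ganglia, and F4/80 in paw skin, with toxin-only controls. Extend sampling if peripheral recovery lags.
3. Examine those tissues in every scored animal. Spinal sections cannot reveal peripheral loss, and a fall confined to late licking does not identify the responsible cell.
4. Proceed with microglia if licking falls while they alone are depleted, remembering that recovered macrophages may not function normally. If the losses cannot be separated, keep both cell types in the screen.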